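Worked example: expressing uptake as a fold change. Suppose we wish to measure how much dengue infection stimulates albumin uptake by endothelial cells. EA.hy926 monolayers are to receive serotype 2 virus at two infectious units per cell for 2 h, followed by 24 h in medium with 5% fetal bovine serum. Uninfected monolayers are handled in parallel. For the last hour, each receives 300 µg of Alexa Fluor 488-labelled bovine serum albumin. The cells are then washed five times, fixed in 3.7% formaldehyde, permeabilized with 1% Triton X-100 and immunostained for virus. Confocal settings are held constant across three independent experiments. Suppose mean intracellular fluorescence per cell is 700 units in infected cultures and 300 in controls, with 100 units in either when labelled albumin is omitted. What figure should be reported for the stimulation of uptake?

At two infectious units per cell, most cells could encounter virus, and a cell dying of infection can admit labelled albumin through a damaged membrane. Could death be masquerading as uptake? Dengue is not rapidly lytic in endothelial cells, and at this modest dose the monolayer should be largely intact after about a day, with substantial cell loss tending to come later. The five washes will also remove detached and loosely attached dead cells.

Consider, too, what a few remaining ones would have to contribute. If, for illustration, 5% of cells were leaky, each would need roughly 8,000 extra units to raise the mean by 400. That is about forty times the albumin signal of a control cell, and such flooded cells would be unmistakable in confocal images. Cell death is therefore an implausible explanation for an increase of this size, and we can proceed with the calculation.

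The 100 units seen without labelled albumin are background, so we subtract them from both readings before taking the ratio.

Infected cultures give 700 − 100 = 600 units.

Control cultures give 300 − 100 = 200 units.

The fold change is 600 ÷ 200 = 3.0.

Dividing the raw readings would give 2.3, which understates the effect. **We report a threefold stimulation of albumin uptake**, equivalent to a 200% increase over uninfected cells, with the spread calculated from the three independent experiments.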